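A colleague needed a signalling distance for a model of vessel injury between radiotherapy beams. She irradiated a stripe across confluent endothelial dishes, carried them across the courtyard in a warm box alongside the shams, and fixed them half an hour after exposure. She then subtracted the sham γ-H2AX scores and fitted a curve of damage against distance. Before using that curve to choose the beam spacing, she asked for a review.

A spacing taken from this curve could be too narrow, because carrying can suppress damage millimetres from the stripe. Cells seem to regenerate the signal, and sloshing probably thins out the messengers they need more than it delivers them farther. The shams had no such signal to lose.

She should treat the curve as a probable underestimate and refit it using dishes left warm and still, in the same medium, until fixation. Evidence is too sparse for a standard correction, so she should run carried dishes alongside, matching shams and timing, and calculate stationary minus carried excess over a predefined band.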